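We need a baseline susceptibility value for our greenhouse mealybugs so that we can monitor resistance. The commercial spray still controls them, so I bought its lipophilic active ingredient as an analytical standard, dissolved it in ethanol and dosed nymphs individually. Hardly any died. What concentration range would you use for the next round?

Your analytical standard lacks the adjuvants that commercial sprays usually contain. On such waxy insects, it may be fully dissolved yet poorly absorbed, making susceptible animals look many times more tolerant.

Before altering the range or solvent, repeat your series with 0.01% Tween-80 in the ethanol at each dose and in the control. This level is borrowed from limited psyllid work, so verify that control deaths stay under 10% and run an ethanol-only series and control in parallel. If surfactant restores killing, adopt that vehicle for all monitoring and report it with your baseline.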